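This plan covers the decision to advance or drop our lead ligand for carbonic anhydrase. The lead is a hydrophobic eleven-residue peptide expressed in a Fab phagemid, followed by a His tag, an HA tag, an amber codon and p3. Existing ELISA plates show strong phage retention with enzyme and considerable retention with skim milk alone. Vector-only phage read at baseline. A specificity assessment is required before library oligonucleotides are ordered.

Specificity will be scored after replacing the tags and amber codon with three alanines. The present background could arise jointly from the lead and its long linker, a possibility that vector-only phage cannot test. Original and shortened constructs, with their respective peptide-free controls, will be serially diluted from equal virion concentrations onto enzyme and milk-only wells. Reduced background with preserved enzyme binding will advance the lead in the shortened vector. Unchanged background will trigger plastic and blocker tests. Because precedent is sparse, we will rely on this direct comparison.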